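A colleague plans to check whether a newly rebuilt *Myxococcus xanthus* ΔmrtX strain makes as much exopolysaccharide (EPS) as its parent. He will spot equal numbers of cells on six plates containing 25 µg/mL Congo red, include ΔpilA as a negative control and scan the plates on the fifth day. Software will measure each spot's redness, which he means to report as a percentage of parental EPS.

Equal inocula will not give equal growth on these plates. Congo red in the 20–30 µg/mL range suppresses ΔmrtX more strongly than its parent, even though other stains give no sign of an EPS defect. The software could convert a thin spot into a low EPS value, and six plates would repeat the same bias six times.

He should keep his strains and switch to trypan blue at 20 µg/mL or calcofluor white at 50 µg/mL, in 0.5% CTT with 0.5% agar. He also needs matching plates without dye, as it remains unsettled whether either substitute is less inhibitory.

After spotting 20 µL at 3 × 10^8 cells/mL and incubating for five days at 33°C, he should confirm that the dye has left each strain's growth essentially unchanged. If it hasn't, a lower dose is worth trying first. He can then judge blue color or ultraviolet fluorescence against the parent and ΔpilA.

These stains are qualitative, so he should drop the percentages and describe parent-like staining as no detectable EPS defect.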